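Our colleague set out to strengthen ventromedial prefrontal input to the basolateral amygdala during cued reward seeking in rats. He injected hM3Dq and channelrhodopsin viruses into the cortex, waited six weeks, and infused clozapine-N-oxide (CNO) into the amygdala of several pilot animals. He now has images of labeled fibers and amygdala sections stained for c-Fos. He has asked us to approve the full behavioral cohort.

Approval should wait for a measurement of transmission. Labeled fibers show expression, and c-Fos does not measure release. At this very synapse, terminal hM3Dq can leave evoked currents at about two-thirds of baseline, so his activation group might be partly inhibited. That expectation rests on little slice evidence, and results elsewhere are mixed, so he should check it directly.

He should cut amygdala slices without prefrontal cell bodies and evoke currents of about 100 pA at −70 mV in picrotoxin, using flashes paired 50 ms apart every 30 seconds. He should collect five stable minutes, apply 10 μM CNO, and compare the final five minutes with baseline using a two-sided test. A smaller first current with a larger second-to-first ratio would suggest reduced release, provided that channelrhodopsin-only controls stay unchanged.

The cohort can proceed as an activation experiment only if the currents grow. If they do not, he could stimulate the terminals optically or activate retrogradely targeted cell bodies. Either choice needs validation and may recruit collaterals.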